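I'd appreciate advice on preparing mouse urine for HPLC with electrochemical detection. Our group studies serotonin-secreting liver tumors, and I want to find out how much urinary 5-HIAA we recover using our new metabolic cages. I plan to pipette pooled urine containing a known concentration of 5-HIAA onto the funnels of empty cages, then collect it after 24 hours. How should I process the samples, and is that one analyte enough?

That one analyte is enough. A second matters when 5-HIAA is used to judge whether a tumor model works, because mice with serotonin-secreting liver tumors can develop enlarged valves with little change in it. Experience differs among labs, so that job calls for checking both serotonin and 5-HIAA against shams. Your cages will be empty, and you are measuring the same compound that you put in, so nothing is being inferred about serotonin.

Apply a measured volume to each funnel, and freeze a reference aliquot of the pool at −20 °C at the same time. After 24 hours, record the volume in each collector and freeze those samples too. Thaw everything together, centrifuge at 2,000 × g for 10 minutes at 4 °C, and adjust to pH 2–3. Inject in triplicate on a C18 column with 50–5,000 nmol/L standards, diluting samples into that range.

Calculate percent recovery as 100 × (collected concentration × collected volume)/(reference concentration × applied volume). Go ahead with 5-HIAA alone, and report the recovery for each cage.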